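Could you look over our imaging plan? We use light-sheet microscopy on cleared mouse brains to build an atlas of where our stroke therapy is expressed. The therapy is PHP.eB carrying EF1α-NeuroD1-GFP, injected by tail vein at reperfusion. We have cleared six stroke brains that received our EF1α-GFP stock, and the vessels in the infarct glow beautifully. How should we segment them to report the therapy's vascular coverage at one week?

Those six brains never received NeuroD1. Stroke can make endothelium account for around half of the cells labeled by GFP alone, while NeuroD1 cargo can leave mostly neurons labeled, despite an identical capsid and promoter. Even perfect segmentation could therefore map vascular expression that your therapy barely produces.

Inject new stroke mice with NeuroD1-GFP on your treatment schedule and dose. Clear their brains at one week, stain for CD31 and NeuN, and build the atlas from those. Evidence for this shift is limited, so keep your current brains as the comparison.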